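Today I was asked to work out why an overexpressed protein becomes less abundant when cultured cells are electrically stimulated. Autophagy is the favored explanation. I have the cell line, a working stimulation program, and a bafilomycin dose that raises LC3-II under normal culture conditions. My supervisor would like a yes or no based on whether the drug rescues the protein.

What would a failed rescue tell me? It would count against autophagy only if the pathway stayed blocked while current flowed, and nothing I have shows that. Stimulation can pull LC3-II most of the way back to baseline with bafilomycin still in the dish.

So I need four groups of expressing cells, crossing drug or vehicle with stimulation or sham. I will give six unbroken hours of drug, stimulate over hours five and six, and have lysis buffer ready when the program ends. Any delay might let the marker climb back and falsely reassure me.

My readout will be LC3-II corrected for loading. Once I see the expected rise in sham cells, I will express the drug-minus-vehicle gap in stimulated cells as a fraction of the sham gap. If it falls far short of one, beyond the spread of my repeats, my answer is "unresolved," even if the protein disappears. If it stays near one, I can read the rescue experiment normally. The interference is not widely documented, so either outcome is possible.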